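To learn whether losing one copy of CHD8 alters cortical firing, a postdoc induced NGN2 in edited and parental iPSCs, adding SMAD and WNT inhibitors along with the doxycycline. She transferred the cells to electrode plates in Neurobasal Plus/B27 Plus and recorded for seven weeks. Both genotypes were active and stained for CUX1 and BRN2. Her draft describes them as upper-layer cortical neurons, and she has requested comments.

An NGN2 neuron's regional identity is still unsettled when it is replated. Meeting Plus at that moment drives it toward a posterior fate, so the draft's label is unsupported. Activity does not distinguish these fates, and even unpatterned NGN2 neurons express CUX1 and BRN2.

The essential revision is to repeat the cultures with a first week in regular Neurobasal and retinoid-free B27, bringing in Plus on day seven after transfer.

That change alone will not create forebrain cells, because SMAD and WNT inhibition during induction does little. She should first apply 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, using E6 for one day and N2B27 for five. A wash and two days of 2 µg/mL doxycycline follow.

A fortnight after transfer, about four in five cells should stain for FOXG1, and likewise for TBR1, while HOXA1 and PRPH stay low. She should verify this in both genotypes, since support for the schedule comes from one laboratory. Even then, "telencephalic" is a safer description than "cortical."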